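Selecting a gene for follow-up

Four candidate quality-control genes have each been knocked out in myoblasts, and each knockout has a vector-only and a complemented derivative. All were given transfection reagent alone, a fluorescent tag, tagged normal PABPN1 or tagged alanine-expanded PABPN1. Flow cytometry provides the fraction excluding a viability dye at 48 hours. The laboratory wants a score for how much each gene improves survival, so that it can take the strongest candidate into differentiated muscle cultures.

The score follows from what a cell must survive. In a given line, let b be viability after reagent alone. Let g be the factor by which introducing and expressing the tag changes viability, and p the further factor due to attaching expanded PABPN1. The measured fractions are then:

V(reagent) = b

V(tag) = b × g

V(expanded) = b × g × p

Dividing expanded by tag leaves only p. That is adequate if g is near one everywhere, but defective proteostasis can make expression itself lethal. A gene that protects by raising g then disappears from the score. Dividing by normal PABPN1 likewise cancels whatever harm the two variants share.

Dividing by reagent alone retains both terms:

S = V(expanded) / V(reagent) = g × p

The benefit of restoring a gene is therefore:

R = S(complemented) / S(vector only)

If restoration doubles g and leaves p unchanged, R is two, whereas a tag-based score would report no benefit.

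To apply this:

1. Obtain V from tag-positive cells, dropping only the tag gate for reagent wells. Because these populations differ, verify the conclusions with uniform gates too.
2. Inspect b in every derivative, since division conceals unequal reagent damage.
3. Divide all three constructs by their own derivative's b. This exposes toxicity in either control.
4. If g is near one throughout, tag normalisation is acceptable. Otherwise, retain S and report the controls beside it.
5. Rank genes by R, with uncertainty from independent repeats, noting whether g or p improved. Improved g suggests general protection from expression stress. Expansion-specific toxicity requires a gap between normal and expanded PABPN1.

The algebra cannot predict how often g falls, and experimental evidence is sparse. Measure it in the actual derivatives, ideally alongside wild-type and untransduced knockout cells, because a GFP-expressing vector can itself alter tolerance.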